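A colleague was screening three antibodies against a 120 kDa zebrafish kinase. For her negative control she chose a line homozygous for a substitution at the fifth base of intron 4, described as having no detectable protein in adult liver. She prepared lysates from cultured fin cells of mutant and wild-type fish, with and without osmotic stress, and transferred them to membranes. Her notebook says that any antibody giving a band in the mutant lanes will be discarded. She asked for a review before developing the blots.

The rejection rule could discard her best antibody. A change at the fifth intronic base spares every coding exon and both nearly invariant donor bases, so some transcripts may still splice correctly. The blank was obtained in liver, and fin cells may handle the weakened site differently. She should expect a specific antibody to give a band in the mutant, perhaps a faint one, with or without stress.

The most important repair is to add fin cells from a validated deletion of the gene. She should then proceed as follows.

1. Map each antibody's epitope onto the normal protein and any product lacking exon 4. An in-frame skip costs about 0.11 kDa per codon, so losing 25 codons would remove under 3 kDa, which is easily missed at 120 kDa.

2. Lyse resting and stressed fin cells of all three genotypes directly in denaturing buffer, and run the six samples together for each antibody.

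3. Detect total kinase as well as its phosphorylated form, since protein can be present without being phosphorylated. Use parallel membranes to compare amounts. Peroxide quenching leaves the first antibody bound, where it may obstruct the next.

4. Judge each antibody by the deletion lanes. A band shared by wild type and the intronic mutant but missing from the deletion is residual kinase. A band in all three suggests cross-reactivity.

5. Divide each specific signal by its loading control, then divide the mutant value by the wild-type value to estimate the fraction remaining.

6. If kinase remains, use the deletion wherever complete absence is required.

The line may yet prove blank in fin cells, and any protein it makes need not be functional. Until she has run this comparison, however, a band in that line is no reason to reject an antibody.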